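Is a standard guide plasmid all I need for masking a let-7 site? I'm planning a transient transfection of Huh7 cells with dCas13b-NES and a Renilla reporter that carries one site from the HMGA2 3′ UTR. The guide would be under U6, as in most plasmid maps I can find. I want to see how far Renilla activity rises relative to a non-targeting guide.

U6 is common, but it gives weaker miRNA-site masking with cytosolic dCas13b than U1 does, so you would underestimate the achievable rise. Guide trapped in the nucleus is the likely, though unconfirmed, culprit.

Build a U1 cassette from the human promoter (around 400 bp), a +1 adenosine, your 30-nucleotide spacer with its direct repeat, and the native downstream sequence with its 3′ box. Leave out the snRNA body, including both stem-loop 4 and the Sm site. Keep your dCas13b-NES, and put both the let-7-site guide and the control guide in this cassette.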